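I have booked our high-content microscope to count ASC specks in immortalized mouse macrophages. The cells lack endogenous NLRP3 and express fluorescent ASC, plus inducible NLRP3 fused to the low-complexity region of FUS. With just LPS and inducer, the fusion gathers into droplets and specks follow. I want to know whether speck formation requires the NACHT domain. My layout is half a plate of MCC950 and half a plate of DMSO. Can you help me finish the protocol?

Change the layout to include several kinds of inhibitor, because MCC950 alone could give you the wrong answer. It holds NACHT shut, and packing NLRP3 into active droplets seems to loosen that shut state. Specks can therefore persist under MCC950 while still depending on NACHT, even with an intact binding site and drug present throughout expression.

1. Confirm the phenotype. Image primed, induced cells with and without nigericin, and measure IL-1β from the same wells. Droplets plus signalling without nigericin should make you expect resistance.

2. Lay out dose series of MCC950 (0.1–10 µM), the covalent inhibitors oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), the reported ATP-site inhibitor CY-09 (1.5–6 µM), and the deubiquitinase inhibitor G5 (0.3–1.25 µM).

3. Dose 30 minutes ahead of LPS and inducer. Image at intervals so that you catch cells before they die and detach, and save the medium at about 11 hours.

4. Score the fraction of cells that form an ASC speck, and report 100 × treated/vehicle within each line.

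5. Check MCC950 against wild-type NLRP3 with nigericin and against R258W. That mutant needs no trigger yet remains sensitive, so it validates your schedule.

6. Apply every compound to cells expressing a trimerized pyrin domain. These recruit ASC without NACHT, so exclude doses that reduce their specks or IL-1β.

7. Include a Walker A mutant of the fusion, at similar expression, to test the need for ATP binding.

If specks survive MCC950 but decline with the other compounds and disappear in the Walker A mutant, they require NACHT. If they survive everything, suspect that the droplets merely crowd pyrin domains together.

These expectations come from IL-1β release by a few engineered mouse fusions, and the loosening has not been observed directly. Use your saved medium to check that cytokine and specks agree.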